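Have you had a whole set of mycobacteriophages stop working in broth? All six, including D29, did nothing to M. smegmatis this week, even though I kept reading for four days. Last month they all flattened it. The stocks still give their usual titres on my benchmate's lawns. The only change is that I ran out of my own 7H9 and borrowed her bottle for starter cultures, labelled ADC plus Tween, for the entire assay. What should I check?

The Tween is almost certainly responsible. At the usual 0.05%, Tween 80 alters the mycobacterial cell surface and inhibits infection by many mycobacteriophages, including D29. That fits all six failing together while still plaquing normally on lawns.

Make fresh 7H9 with ADC, 0.2% glycerol and 1 mM calcium chloride, without Tween. Check the calcium in particular, because her starter medium may lack it, and many of these phages need it for efficient infection. You can still grow the initial starter with Tween, but wash it twice and grow it overnight in detergent-free medium before infecting, so the surface can recover.

To confirm, test D29 at your usual MOI on those cells in the fresh medium, the fresh medium plus 0.05% Tween, and her medium with and without added calcium, each with an uninfected control. Killing only in the Tween-free medium identifies the detergent, while rescue of her medium by calcium shows that was the missing ingredient. You should know within two days. If nothing works, spot D29 on a lawn of your own culture and restart from frozen stock, since her lawns only tested her cells.

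Expect more clumping without Tween. Vortex the inoculum with sterile glass beads, let the large clumps settle for ten minutes, and use the upper suspension for cleaner OD readings.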